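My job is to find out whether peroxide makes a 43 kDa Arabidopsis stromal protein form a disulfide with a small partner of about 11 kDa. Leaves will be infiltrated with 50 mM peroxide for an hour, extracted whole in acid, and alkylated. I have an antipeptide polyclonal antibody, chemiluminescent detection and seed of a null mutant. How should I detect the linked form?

The obvious worry is oxidation during grinding, but acid extraction and alkylation take care of that.

What bothers me more is that a blot would identify the product by size within a crowded mixture. Different molecules can travel together, and the hoped-for one then collects all the credit. I recall that reverse transcriptase products of the "right" length can come from jumps to the wrong template, inflating the apparent switching rate.

My right length is 54 kDa, and the other occupant is the Rubisco large subunit, RbcL, which dominates leaf protein. I could spend months seeking a partner for a background band.

I would have trusted a clean reduced lane, except that omitting reductant can increase nonspecific antibody signal at RbcL. That doesn't follow from the overlap. It is an unexplained observation with limited support, but enough to make RbcL my first suspect.

I will sow the null mutant now, treat it alongside wild type, and run each extract reduced and unreduced. I will overlay the signal on a total-protein stain and see whether the monomer weakens as the upper band appears. If that band persists in the unreduced mutant, it is off-target. Only if it needs my protein will I pursue the partner.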